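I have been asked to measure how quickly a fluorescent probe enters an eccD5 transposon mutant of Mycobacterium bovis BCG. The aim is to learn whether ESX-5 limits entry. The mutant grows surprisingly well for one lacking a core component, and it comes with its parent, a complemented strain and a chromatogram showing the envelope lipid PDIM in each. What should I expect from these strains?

I should first spot all three on agar with and without ampicillin plus clavulanic acid, and verify that complementation restores secretion. Viable M. tuberculosis ESX-5 mutants can remain hypersensitive after complementation despite making PDIM, possibly through an outer membrane leak. That evidence is thin, so in BCG it is a risk and I cannot predict the result. I'll start at 30 µg/ml each, adjusting until the parent grows and a known leaky control fails. If the complemented strain is hypersensitive too, I'll treat the background as defective and credit eccD5 only with uptake changes that complementation reverses.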